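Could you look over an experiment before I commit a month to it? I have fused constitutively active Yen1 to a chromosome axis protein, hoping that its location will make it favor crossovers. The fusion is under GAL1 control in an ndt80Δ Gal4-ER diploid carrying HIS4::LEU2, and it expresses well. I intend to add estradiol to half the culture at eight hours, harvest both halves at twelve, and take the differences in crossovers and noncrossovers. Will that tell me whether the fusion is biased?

Your design could give you the answer you hope for even if tethering does nothing. Breaks continue during the arrest, feeding noncrossovers into your control. Active Yen1 probably intercepts their precursors in the induced half, so subtraction hides its noncrossovers. Even an enzyme that resolves 1:1 can seem to make almost nothing but crossovers. Here is what I would do.

1. Cross in REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, and build a matching strain with untethered active Yen1.
2. Wait until 80–85% of cells show full Zip1 synapsis, then stop new breaks with 1 µg/mL rapamycin.
3. Find out in a pilot when junctions and both products level off, which should take about an hour. Everything else depends on this plateau.
4. At that point, take a baseline and add 4 µM β-estradiol, keeping a portion on rapamycin alone.
5. At twelve hours, use XhoI and NgoMIV digests to divide the induced culture's crossover gain over baseline by its noncrossover gain.

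Expect roughly one for untethered Yen1. At a single hotspot, I would trust only a large increase above that.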